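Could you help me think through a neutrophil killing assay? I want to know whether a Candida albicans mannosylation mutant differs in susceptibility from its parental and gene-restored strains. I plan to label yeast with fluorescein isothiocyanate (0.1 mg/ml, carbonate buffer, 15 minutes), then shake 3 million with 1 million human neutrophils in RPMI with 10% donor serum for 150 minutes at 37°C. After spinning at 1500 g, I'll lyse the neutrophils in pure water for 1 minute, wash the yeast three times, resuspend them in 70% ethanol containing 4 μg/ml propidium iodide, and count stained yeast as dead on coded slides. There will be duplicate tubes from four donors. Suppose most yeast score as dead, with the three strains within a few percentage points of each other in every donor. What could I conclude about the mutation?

Propidium iodide reports whether a yeast's membrane is intact when the dye is present. It measures neutrophil killing only if survivors still exclude it at that point, so the question is whether any other step makes them permeable.

The early steps are unlikely to do so on a large scale. Brief fluorescein labelling in carbonate buffer generally leaves Candida viable, its thick wall protects it from lysis by serum complement, and the same wall lets it withstand a minute in water. A mannosylation mutant may be somewhat more fragile, but these treatments would hardly kill most cells of all three strains.

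The final resuspension is different. Ethanol at 70% kills and permeabilises yeast within minutes, and is routinely used to let propidium iodide enter every cell for DNA staining. A yeast that survived the neutrophils will therefore stain just as a killed one does. True killing of 20% in one strain and 70% in another could both read as nearly 100%. Agreement between duplicates and donors offers no reassurance, because every tube receives the same ethanol.

Nothing could be concluded about the mutation's effect on susceptibility, since high, nearly identical scores are what this staining method would produce regardless. Yeast carried through without neutrophils should confirm this by also scoring as dead. The assay should be repeated with propidium iodide in saline on unfixed yeast, read promptly, with neutrophil-free and heat-killed controls for each strain. If fixation is necessary, a fixable viability dye should be applied and washed out first, ideally in a channel well separated from fluorescein. Colony counts or a metabolic assay would provide an independent check, allowing for the germ tubes and clumping that develop over 150 minutes in serum.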